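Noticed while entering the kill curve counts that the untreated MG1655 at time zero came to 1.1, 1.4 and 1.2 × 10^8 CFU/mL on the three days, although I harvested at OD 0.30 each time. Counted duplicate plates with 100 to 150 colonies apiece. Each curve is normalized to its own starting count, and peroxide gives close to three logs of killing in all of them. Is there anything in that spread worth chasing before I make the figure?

No, that's very good agreement. Duplicate plates of 100 to 150 colonies carry about 6 to 7% counting error, and your three days vary by about 12%, which ordinary dilution and OD error readily explain. The whole range is only 0.1 log against nearly three logs of killing, and each curve is already normalized to its own start.

Go ahead with the figure. Plot the mean and SD of log10 survival with the three days as your replicates, and give the starting density in the legend as about 1.2 × 10^8 CFU/mL.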